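Read hastily, every reporter-positive mouse cell lacking T cell receptor staining is an innate lymphoid cell. But T cells carry the same lineage reporter, and those showing little receptor slip in and inflate the count.

Likewise, when rat fat stromal cells are reprogrammed into myelin-forming cells, the marker O4 seems to announce success. One factor alone switches it on without full conversion, so incomplete recipes score too well.

Both labels are trusted beyond the circumstances in which they were exclusive.

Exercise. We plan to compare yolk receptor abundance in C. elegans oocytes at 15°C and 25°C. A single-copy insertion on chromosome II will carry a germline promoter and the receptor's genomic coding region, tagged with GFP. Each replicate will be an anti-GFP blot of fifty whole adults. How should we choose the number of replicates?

Solution. First establish what the band measures. GFP stands for "oocyte" as those markers stand for cell types, yet the promoter is working beside introns that may bring instructions of their own. Protein from elsewhere would inflate the oocyte estimate, and replication would only make the wrong number more precise.

This kind of transgene can also be expressed in the intestine, possibly because its introns bind the gut's GATA transcription factors. So predict from the whole construct, and image whole adults at both temperatures. Don't assume that gut signal is autofluorescence: subtract the mean of age-matched untagged animals imaged identically, and judge the remainder against their variation. If an excess remains, blot dissected gonads, and set replicate numbers from the variance of those samples.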